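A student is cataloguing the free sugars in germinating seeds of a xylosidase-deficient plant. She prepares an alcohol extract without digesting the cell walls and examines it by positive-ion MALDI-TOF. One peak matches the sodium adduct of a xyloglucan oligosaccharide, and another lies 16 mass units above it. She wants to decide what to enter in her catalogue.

Gaining oxygen adds 15.995 Da and exchanging sodium for potassium adds 15.974 Da, so routine MALDI-TOF confuses them.

1. Why is entering "potassium adduct" unsafe? Such seeds can accumulate substantial oxidized xyloglucan oligosaccharide, so that entry could conceal a major product.

2. Which measurement distinguishes the possibilities? She should use high-resolution negative-mode LC-MS/MS. Deprotonated ions contain no metal, so only oxidation preserves the pair, 15.995 Da apart.

3. How can she locate the oxygen? She should fragment the heavier ion. A cross-ring loss of 136 Da, replacing the ordinary 120 Da, places it on the reducing-end hexose.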